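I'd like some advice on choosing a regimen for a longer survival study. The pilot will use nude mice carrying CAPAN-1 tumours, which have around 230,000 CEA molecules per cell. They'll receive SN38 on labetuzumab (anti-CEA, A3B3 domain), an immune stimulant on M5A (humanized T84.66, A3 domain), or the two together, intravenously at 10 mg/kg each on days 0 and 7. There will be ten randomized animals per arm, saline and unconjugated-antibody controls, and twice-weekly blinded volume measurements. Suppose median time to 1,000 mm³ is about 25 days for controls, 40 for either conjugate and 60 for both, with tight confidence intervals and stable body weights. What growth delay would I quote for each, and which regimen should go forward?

Growth delay is the treated median time to endpoint minus the control median. That gives 15 days for either conjugate and 35 days for the pair, corresponding to 1.6 and 2.4 times the control time to 1,000 mm³. With randomization, blinded measurements and tight intervals, the combination is the clear leader.

The one thing that gives me pause is that both antibodies bind the same part of CEA and might compete. Sharing a domain doesn't necessarily mean sharing an epitope, but suppose they do overlap. Competition would matter where the accessible antigen is close to saturation, which is possible near tumour vessels at these doses. Each conjugate would then deliver less payload to those cells than it does alone, which would tend to pull the combination towards the single-agent result.

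To change your choice, that interference would have to erase the advantage of giving both. Yet the combination beats either conjugate by 20 days, and any competition is already included in that figure. The same antibodies will be given together in the survival study, so the pilot measures the regimen you would actually use. A cross-blocking assay could help explain the mechanism, but it would change neither the delays nor the ranking.

The 35 days is close to the 30 you would get by adding the individual delays, so I would describe the effect as roughly additive. Stable body weights also suggest that the extra benefit comes without gross toxicity over the pilot period.

The straightforward reading holds. Quote growth delays of 15 days for labetuzumab–SN38, 15 days for the M5A conjugate and 35 days for both, each with its confidence interval. Take the combination forward at 10 mg/kg of each on days 0 and 7, keeping the single agents and controls as comparators.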